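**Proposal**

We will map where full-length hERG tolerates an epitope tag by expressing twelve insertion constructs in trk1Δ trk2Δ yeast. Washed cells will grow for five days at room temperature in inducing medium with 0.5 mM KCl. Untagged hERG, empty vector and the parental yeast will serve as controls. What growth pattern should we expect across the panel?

**Review**

Every construct faces a single stringency, inherited from work on more capable proteins. When a test demands more than its subject can deliver, partial ability reads as zero. Clusters of the enzyme CaMKII show this: a spin that pellets the alpha form misses most beta clusters, probably because they are smaller or less dense.

Your low potassium resembles that gentle spin. You may well see only the parental yeast grow, leaving harmless insertions indistinguishable from destructive ones. The parent offers no reassurance, since its own transporters manage on traces.

Full-length hERG can rescue at around 5–10 mM KCl despite failing at 1 mM or less. Not every laboratory finds the same, so add a preliminary titration of untagged hERG and empty vector from 0 to 100 mM in your actual medium. Choose the widest reproducible growth-rate gap just under the empty vector's growth threshold, provisionally 7.5 mM. Score the insertions there, with a 100 mM set to expose toxicity.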